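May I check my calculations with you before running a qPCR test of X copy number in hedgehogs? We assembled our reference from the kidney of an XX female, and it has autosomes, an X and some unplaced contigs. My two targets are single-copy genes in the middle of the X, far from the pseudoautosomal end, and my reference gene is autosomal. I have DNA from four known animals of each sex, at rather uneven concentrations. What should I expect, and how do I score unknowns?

A quick comparison of raw Ct values would mistake your uneven DNA concentrations for copy-number differences, since twice the input shifts Ct as much as a second X does. Ordinary normalisation to your autosomal gene deals with that.

The X labels themselves would need checking for hidden Y sequence if the assembly had come from a male, whose Y can be built into other chromosomes. Yours came from an XX animal, so there was no Y to misplace. Go ahead with the standard relative assay.

1. Search the primers against the assembly for unique matches, and check that each pair gives one product of the expected size and one melting peak in both sexes.

2. Run a dilution series for all three pairs. The calculation below assumes similar efficiencies close to 100%, so redesign poor pairs or use an efficiency correction.

3. Dilute the samples to similar concentrations within that range. Run triplicates, with no-template controls and known animals on every plate.

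4. For each hedgehog and target, calculate ΔCt = target Ct − autosomal Ct.

5. Subtract the mean ΔCt of the known males to obtain ΔΔCt. Because males have one X, the estimated copy number is 2^(−ΔΔCt).

6. Check your controls. Males should cluster around one copy. Females should have a ΔΔCt near −1 and cluster around two copies. The groups should separate clearly before you score anything else.

7. Assign each unknown to a cluster only when both targets agree. Repeat samples with intermediate values or scattered replicates, extracting fresh DNA if necessary.

You should see both targets amplify in every animal, about one normalised cycle earlier in females.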